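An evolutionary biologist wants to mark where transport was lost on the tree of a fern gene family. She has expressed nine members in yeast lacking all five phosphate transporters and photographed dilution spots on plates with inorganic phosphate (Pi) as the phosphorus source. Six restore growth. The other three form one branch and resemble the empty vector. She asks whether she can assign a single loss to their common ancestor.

The inferred loss depends on what a blank spot means. Let u be the phosphorus supplied by a candidate, and T the supply needed for visible growth. Ignoring background uptake, a spot appears when u exceeds T. A blank therefore shows only that u is below T, whereas a loss requires u = 0.

Add a separate supply g, and the condition becomes g + u > T. If g permits basal growth without satisfying demand, even a small u may lift a candidate above the empty vector. Glycerol-3-phosphate (G3P) provides that supply. Since u must vanish without Pi, the necessary control follows too.

1. Prepare phosphate-free yeast nitrogen base with ammonium sulfate, dropout mix, 2% glucose and 1.5% agarose at pH 5.8. Use a glucose-active promoter, and omit galactose, which would induce any galactose-driven PHO84 rescue plasmid.
2. Add 0, 0.1, 1 or 10 mM KH₂PO₄, balancing potassium with KCl. Pour each with and without 1 mM G3P, added filter-sterilized after cooling.
3. Grow cells selectively with 1 mM G3P to OD₆₀₀ 1, wash, and starve of phosphorus for four hours.
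4. Adjust to OD₆₀₀ 0.5 and spot 5 µL of tenfold dilutions. Put empty-vector mutant, known-transporter mutant and empty-vector wild type on every plate.
5. Incubate at 28°C for about three days with G3P and up to six without.
6. Compare candidates with the empty-vector mutant where the controls separate best. Code them as rescuing on Pi alone, showing a Pi-dependent advantage only with G3P, or showing no detected transport.
7. Confirm in liquid with 1 mM each of G3P and Pi, using at least three biological replicates. Growth over about 28 hours and phosphorus per dry mass, in washed cells harvested at OD₆₀₀ 1, should both exceed empty-vector values.

Only then map the states. Weak activity on that branch would argue against complete ancestral loss. The supplement has been tried on few proteins, so check decisive cases by radiolabeled uptake, and remember that yeast cannot establish function in ferns.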